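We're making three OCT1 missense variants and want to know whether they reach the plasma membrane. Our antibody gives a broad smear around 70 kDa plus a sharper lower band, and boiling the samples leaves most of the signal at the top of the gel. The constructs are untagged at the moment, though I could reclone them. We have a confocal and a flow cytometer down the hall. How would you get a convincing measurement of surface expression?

I'd use surface biotinylation, which works with your untagged constructs, and back it up with confocal imaging. The smear is probably mature glycosylated OCT1 and the sharp band the immature ER form. Boiling aggregates OCT1, so heat samples at 37 °C for 30 minutes instead.

- Run wild type, the variants and empty vector together, using one or two poly-D-lysine-coated 6-well plate wells each. Include a no-biotin control.
- Wash in cold PBS with calcium and magnesium, then label with fresh 0.5 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice. Quench twice with 100 mM glycine.
- Lyse in RIPA with protease inhibitors and no reducing agent. Save 10% as input and bind equal protein amounts to NeutrAvidin beads for two hours at 4 °C.
- Wash well and elute in SDS sample buffer with 100 mM DTT, again without boiling.
- Blot for Na/K-ATPase as the surface reference and calnexin or GAPDH to reveal labelling of damaged cells. The surface fraction should contain mainly the smear.

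Quantify unsaturated blots from at least three independent transfections. Report both surface OCT1 and the surface-to-total ratio relative to wild type, which separates poor expression from poor trafficking. PNGase F treatment collapses the smear and makes this easier. Check too that no variant lies in the antibody's epitope or changes an extracellular lysine.

For a quick preview, digest existing lysates with Endo H. A variant showing only a sensitive lower band is probably retained in the ER, although resistance shows only that it reached the Golgi. On the confocal, co-stain with Na/K-ATPase and calnexin, using identical settings throughout.

Flow cytometry is better if biotinylation is too weak or you expect many more variants, but it needs an extracellular epitope. Both OCT1 termini are cytoplasmic, so insert an HA or FLAG tag in the large first extracellular loop, avoiding glycosylation sites and cysteines. Confirm that tagged wild type still transports, then stain live, unpermeabilised cells.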